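Bafilomycin is meant to reveal where a vanishing protein goes, by stopping lysosomes from digesting it. But the proton pump it inhibits also acidifies the Golgi, and long treatment can strand the protein there, probably by stalling its exit. Delivery to lysosomes is then underestimated, because one drug has disturbed two processes behind the same readout.

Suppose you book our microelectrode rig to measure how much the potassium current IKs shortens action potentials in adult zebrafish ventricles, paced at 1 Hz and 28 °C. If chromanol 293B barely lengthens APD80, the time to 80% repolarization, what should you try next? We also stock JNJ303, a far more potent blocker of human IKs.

Any switch made to get a bigger response favours drugs with extra actions, since everything that moves the readout gets credited to the named target. APD80, like the protein's location, depends on several processes, though here the error would inflate the target's role.

JNJ303 at 10 µM lengthens APD80 by about 15%, yet its IC50 on zebrafish Kv7.1/KCNE1, the IKs channel, exceeds 100 µM. That prolongation is probably off-target. We recommend keeping chromanol at 100 µM and making the test more sensitive. Calculate APD80 − APD25, the late phase that IKs block should lengthen. Then block the other major repolarizing current, IKr, with 10 µM E4031 for 30 minutes, and add chromanol on top. Expect its effect roughly to double, although supporting data are few. JNJ303 detectably passes neither test.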